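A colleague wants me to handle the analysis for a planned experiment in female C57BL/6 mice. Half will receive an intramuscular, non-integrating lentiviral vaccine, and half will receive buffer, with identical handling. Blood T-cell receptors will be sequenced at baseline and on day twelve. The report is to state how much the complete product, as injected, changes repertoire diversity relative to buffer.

My first instinct is to ask for an empty-vector group. With VSV-G-pseudotyped vectors of this kind, these mice lose about nine-tenths of their blood diversity after one dose whether or not an antigen is encoded. That spoils any attempt to attribute the loss to the antigen.

But this report concerns the complete product. Whatever the vector does belongs in the answer, and subtracting it would remove part of the effect I am supposed to measure. The buffer mice already cover injection, bleeding and library preparation, so the design has the control it needs.

I will use equal RNA input, process the groups together and downsample to one depth. For each sample I will calculate D = exp(−Σ p ln p), where p is clonotype frequency, and for each mouse log10(D_after/D_before). The difference between group means, with its confidence interval, gives the estimate, which I can convert back to a fold change.

We will go ahead with the two groups as planned and describe the result as the effect of the whole vaccine.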